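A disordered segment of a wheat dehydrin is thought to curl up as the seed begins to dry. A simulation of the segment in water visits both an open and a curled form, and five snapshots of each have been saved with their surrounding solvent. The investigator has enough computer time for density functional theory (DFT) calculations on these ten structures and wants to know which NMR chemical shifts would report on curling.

The shifts should be calculated in continuum solvent alone. Retaining nearby waters improves absolute amide proton shifts, but each snapshot freezes a different arrangement of them. Five snapshots cannot average out the resulting scatter, which can conceal most differences between forms. A constant continuum error, by contrast, cancels on subtraction.

Relax each peptide with PM7 inside its frozen first water shell, then delete the waters. Begin with an empirical predictor such as SPARTA+, which may separate the forms at least as well as DFT. Next calculate GIAO shieldings with COSMO (ε = 78.4) and convert them to shifts.

From each form's mean and standard deviation s, obtain S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Accept nuclei with S above 3.29, expecting only a minority to qualify. Score them all, since atom type is a poor guide, and be wary of amides that trade water for an internal hydrogen bond.

The evidence is narrow, and laboratories differ in their findings. Check by recalculating one fragment across all ten snapshots with waters retained and comparing the scatter.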